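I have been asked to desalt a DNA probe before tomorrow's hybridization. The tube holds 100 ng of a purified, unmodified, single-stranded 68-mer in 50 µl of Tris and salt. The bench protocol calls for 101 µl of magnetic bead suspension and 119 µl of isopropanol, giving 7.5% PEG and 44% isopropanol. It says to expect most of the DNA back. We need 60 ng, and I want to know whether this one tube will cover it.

Would this much isopropanol leave my probe unbound? That happens with shorter strands: at 44%, most DNA below 40 nt stays in the supernatant, and assuming good recovery would leave me badly short. But this probe is 68 nt, long enough to bind almost completely under these conditions, and there is no shorter fragment I need to keep. The protocol's expectation is reasonable, and one tube should cover the 60 ng. I will use the volumes as written, wash, elute and quantify as usual.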